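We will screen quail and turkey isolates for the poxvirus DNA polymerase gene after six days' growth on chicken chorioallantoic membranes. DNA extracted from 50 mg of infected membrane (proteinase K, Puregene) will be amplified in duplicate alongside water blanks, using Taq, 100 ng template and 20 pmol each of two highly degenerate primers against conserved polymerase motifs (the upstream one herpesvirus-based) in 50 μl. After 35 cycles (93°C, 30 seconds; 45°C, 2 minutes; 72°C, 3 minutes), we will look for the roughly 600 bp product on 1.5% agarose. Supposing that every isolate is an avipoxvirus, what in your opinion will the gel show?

The gel will probably show several bands, perhaps over a smear, in every isolate lane, with only primer dimers in the water blanks. A viral product near 600 bp may be among them, but you could not identify it by size alone, even if every isolate is an avipoxvirus.

The main reason is that an extract of whole membrane is mostly chicken DNA. Highly degenerate primers contain many different sequences, and two minutes at 45°C lets them anneal with mismatches at many sites in a genome of roughly a billion base pairs. The three-minute extension accommodates a wide range of products. Once formed, these carry perfect primer sites and amplify efficiently for the rest of the 35 cycles.

Could the virus simply outcompete that background? If it made up 1% of the DNA, there would be roughly three million viral genomes against 80,000 haploid chicken genomes per reaction. That would be a useful lead with well-matched primers, but it amounts to only about five cycles, and a herpesvirus-based primer that fits the poxvirus gene imperfectly could easily lose it. Host products could therefore be as bright as the target or brighter, and 1.5% agarose would not reliably separate one of 580 bp from one of 600 bp.

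The planned controls cannot resolve this. Water contains no chicken DNA, and host bands can repeat faithfully across duplicates and across isolates, since all were grown on the same kind of membrane.

Add uninfected membrane, incubated, extracted and amplified identically, along with a known fowlpox DNA positive control. Use an annealing gradient to reduce the background, then clone and sequence any band near 600 bp that appears only in infected material. If you only need to confirm avipoxvirus, the specific P4b gene PCR is simpler.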